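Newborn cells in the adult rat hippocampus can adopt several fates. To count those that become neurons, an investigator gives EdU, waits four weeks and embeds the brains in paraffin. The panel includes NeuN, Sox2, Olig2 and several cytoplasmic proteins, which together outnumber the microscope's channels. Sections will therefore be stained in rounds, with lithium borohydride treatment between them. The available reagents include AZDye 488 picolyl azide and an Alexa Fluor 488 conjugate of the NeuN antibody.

The order of staining decides whether this count means anything. NeuN must be imaged before EdU is detected, because the two green labels respond differently to borohydride. The antibody conjugate fades, whereas the clicked dye withstands even repeated treatment. With EdU first, newborn glia would retain green nuclei in the NeuN round and be counted as neurons.

Begin by staining and imaging NeuN. Apply lithium borohydride at 1 mg/mL for 15 minutes, and verify that the green signal has disappeared. Then click for 30 minutes in PBS with 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. Previously bleached tissue still reacts well. Assign all remaining antibodies to other channels, and align the rounds on a persistent DNA stain such as Vybrant DyeCycle Violet.

This resistance to bleaching is known only qualitatively, from paraffin-embedded mouse tissue. To assess it in rat brain, photograph a clicked section before and after treatment at identical settings, without adding antibody.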